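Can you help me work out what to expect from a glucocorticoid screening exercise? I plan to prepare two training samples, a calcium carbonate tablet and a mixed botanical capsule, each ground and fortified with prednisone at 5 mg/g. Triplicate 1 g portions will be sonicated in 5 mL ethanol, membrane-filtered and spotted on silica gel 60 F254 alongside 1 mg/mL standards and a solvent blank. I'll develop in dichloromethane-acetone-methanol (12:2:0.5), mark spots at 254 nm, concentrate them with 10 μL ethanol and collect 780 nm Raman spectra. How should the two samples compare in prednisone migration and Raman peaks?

I start from what makes TLC followed by Raman work for a pure standard: the drug dissolves, the silica is not overloaded, and the drug dominates the spot under the laser. Full recovery here would give 5 mg in 5 mL, matching the 1 mg/mL standard and within prednisone's solubility in ethanol.

Could the carbonate change that? It is basic and has a strong Raman band near 1086 cm⁻¹, but it is practically insoluble in ethanol. Filtration removes it, any fines stay at the origin, and brief contact is unlikely to degrade much prednisone.

The botanical capsule deserves more thought, because ethanol also extracts pigments, phenolics and lipids. To spoil the result, these would have to overload the lane, or travel with prednisone and outshine it. In this solvent, sugars, glycosides and many phenolics should stay near the origin, while oils and the least polar pigments run ahead. Something may overlap, but 780 nm excitation greatly reduces fluorescence, and prednisone is a strong scatterer present at a substantial level. The ethanol concentration step gathers only material around the separated spot. I would therefore expect some extra background at most from a typical blend, although an unusually resinous one could be worse.

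So I expect both samples to give a UV-quenching prednisone spot at essentially the standard's Rf, with the same main Raman peaks, including the strong dienone band at roughly 1660 cm⁻¹. The botanical lane will probably show additional spots and may give a higher baseline or somewhat weaker peaks, but prednisone should be identifiable in both.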